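Anyone who swaps glucose for galactose in activated dendritic cells, a kind of immune cell, might conclude that their growth regulator mTORC1 ignores glucose, since it stays on. In fact, respiration rises and keeps energy supplied. Lower the glucose without a substitute, and the signal falls. A steady output can conceal a change in what sustains it.

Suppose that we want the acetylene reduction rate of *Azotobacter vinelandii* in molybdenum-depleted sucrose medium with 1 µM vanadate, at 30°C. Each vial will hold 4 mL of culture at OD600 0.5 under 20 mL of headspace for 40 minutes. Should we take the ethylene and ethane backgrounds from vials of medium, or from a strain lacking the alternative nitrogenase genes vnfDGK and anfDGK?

The second choice assumes that closing the known routes stops the product. Yet cells deprived of one route may expand another, and a measurement of product cannot tell them apart.

Here the deletions correspond to withdrawing glucose, and vanadate probably to supplying galactose. The mutant keeps its genes for making the vanadium cofactor, FeV-co, and accumulates NifDK, the normally molybdenum-dependent protein, which plausibly accepts that cofactor. Subtracting its output could erase the parent's whole signal.

Choose the vials of medium. Although the evidence is limited, the mutant can make about as much ethylene as its parent, with the same 0.6% ethane, so ethane does not prove that an alternative nitrogenase protein is working. At about 1.6 nmol ethylene/min/mL at OD600 1, these vials will reach roughly 160 ppm ethylene and 1 ppm ethane. Calibrate for that in both strains, give the blanks the same acetylene and incubation, and immunoblot for NifDK, VnfK and VnfG before assigning the activity to a protein.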